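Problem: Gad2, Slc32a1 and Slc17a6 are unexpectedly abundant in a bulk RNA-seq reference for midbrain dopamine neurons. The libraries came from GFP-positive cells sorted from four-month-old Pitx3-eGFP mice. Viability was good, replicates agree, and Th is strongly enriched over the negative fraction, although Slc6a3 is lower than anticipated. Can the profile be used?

Most people first tighten the singlet and viability gates, but healthy, labelled neurons pass both. Pitx3 also marks Slc6a3-low neurons, about half non-dopaminergic, whose share can climb from around a tenth in tissue to over half after isolation. That estimate is tentative, so count TH and Slc6a3 per cell in your sort and in age-matched sections including the midline. Rebuild the reference from cells positive for both GFP and a Dat-Cre-driven red reporter, recheck purity, and note that Th-positive, Dat-low subtypes are excluded. Call the old pool Pitx3-expressing neurons.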